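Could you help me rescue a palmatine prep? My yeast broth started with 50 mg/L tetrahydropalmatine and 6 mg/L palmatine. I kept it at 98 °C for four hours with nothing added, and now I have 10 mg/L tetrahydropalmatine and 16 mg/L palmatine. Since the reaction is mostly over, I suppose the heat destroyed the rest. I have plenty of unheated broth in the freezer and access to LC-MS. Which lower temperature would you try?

Stay at 98 °C and heat for much longer, planning on about 36 hours. That can give roughly four times as much product as a four-hour treatment.

Making palmatine takes four electrons from the substrate, but the substrate peak disappears at the first chemical step. Your missing 30 mg/L is probably, in large part, partly oxidized material that is still on its way to palmatine. Here is how to find out.

1. Thaw some broth and remeasure tetrahydropalmatine (S0) and palmatine (P0).

2. Fill capped vials with equal volumes so that they have the same air headspace. Take replicates at 0, 4, 12, 24, 36 and 48 hours.

3. Extend your palmatine standards to 0.99 × S0 + P0, which is about 56 mg/L for your broth.

4. Convert the readings to molar units. With S and P as the current substrate and product, calculate consumption as 1 − S/S0, net yield as (P − P0)/S0, and missing material as S0 − S − (P − P0). So far you have 80% consumption, about 20% yield and about 60% missing.

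5. Stop once samples many hours apart show no palmatine increase beyond replicate error. An extra hour or two is too short to reveal a slow climb. Only when product levels off or falls should you write off the remainder.

The intermediates are an inference, so test the idea as you go. If palmatine gains more than tetrahydropalmatine loses during a late interval, some reservoir is feeding it. You can also look for dihydro species at m/z 354.

Final net yields range from about a third to about 80% depending on the lab and broth, for reasons nobody has established. Nor is 36 hours a proven optimum, so let your curve set the time, and repeat it if you change the vessel, aeration, medium or temperature.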